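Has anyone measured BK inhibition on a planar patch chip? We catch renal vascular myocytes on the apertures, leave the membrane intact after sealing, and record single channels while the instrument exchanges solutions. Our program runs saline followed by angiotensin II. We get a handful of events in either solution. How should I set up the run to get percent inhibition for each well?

Insert a step with 1 µM ionomycin in saline containing 1.8 mM calcium. Once activity levels off, deliver angiotensin II in that same solution. Report 100 × [1 − NPo(after)/NPo(plateau)], where NPo is the average number of channels open.

Intact cells on chips still mobilize calcium, which stimulates BK and masks inhibition. Raising calcium beforehand preempts that rise and gives you events to lose. Avoid chelators, which might silence the calcium-dependent inhibitory pathway too. Support comes from limited pipette work, so verify by imaging that calcium climbs no further, and include vehicle wells for rundown.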